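Biological functions share parts, so a change aimed at one can take out two and make the first look more important than it is. That seems to connect today's reading.

Malaria geneticists delete map2 to make a parasite line male-sterile, expecting normal behavior after fertilization. Its identifying barcode holds steady in mouse blood but becomes scarce and erratic in mosquitoes. The deletion may be harming later development as well, though that isn't settled.

The scaffold protein TKS5 is a firmer case. A double mutation meant to prevent lipid binding keeps it off endosomes. Taken singly, the substitution that removes lipid binding barely matters, while the other breaks a protein association and abolishes recruitment. Lipids get credit that mostly belongs to the partner.

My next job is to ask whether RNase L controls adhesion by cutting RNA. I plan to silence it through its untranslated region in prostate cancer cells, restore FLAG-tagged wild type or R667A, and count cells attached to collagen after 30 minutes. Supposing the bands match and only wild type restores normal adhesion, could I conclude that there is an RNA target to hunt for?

I would be trusting the label "nuclease-dead" just as others trust "male-sterile" or "lipid-binding mutant". RNase L also binds proteins, and R667A might disturb those contacts. I could spend months seeking an irrelevant RNA. Unlike the TKS5 pair, my single substitution can't be split, so I need to inactivate the enzyme elsewhere.

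Well-expressed R667A fails to restrain migration, yet Y312A, disabled at an activator contact, restrains it fully. Adhesion may differ, so my supposed result would leave dependence on catalysis unresolved. I'll add Y312A and residues 1–335, which keep the interaction domain without the nuclease, at matched levels. I'll check ribosomal RNA cleavage after 2-5A transfection in my own cells. If Y312A is inactive and rescues, I'll postpone the RNA hunt and seek confirmation with the fragment in knockout cells.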